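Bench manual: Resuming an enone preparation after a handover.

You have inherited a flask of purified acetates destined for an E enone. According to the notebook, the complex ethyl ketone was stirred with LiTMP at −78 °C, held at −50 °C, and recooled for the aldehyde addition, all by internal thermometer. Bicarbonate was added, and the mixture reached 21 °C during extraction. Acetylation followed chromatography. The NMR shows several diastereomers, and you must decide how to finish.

1. Establish when the mixture warmed, because selectivity can fall to around 3:1 E/Z when enolate formation runs above −30 °C. Here it reached room temperature only after quenching, when no lithium enolate remained. Nothing needs repeating.
2. Keep the acetates together, since a mixture from cold enolization should give predominantly E.
3. Stir them overnight in THF with 35 equivalents of DBU at room temperature to eliminate acetic acid, then add pH 7 buffer.
4. Integrate the crude β-vinyl signals as usual before chromatography, which could change the ratio.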